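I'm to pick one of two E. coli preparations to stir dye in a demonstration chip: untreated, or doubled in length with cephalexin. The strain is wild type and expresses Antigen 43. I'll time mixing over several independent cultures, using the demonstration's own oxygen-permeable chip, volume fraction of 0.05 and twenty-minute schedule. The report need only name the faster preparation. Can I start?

Dense cultures can run short of oxygen, but this chip lets it in.

What makes me pause is that one treatment may alter several properties, including how individuals behave when they meet. That misleads whenever the outcome is credited to just one of them. Cephalexin can make Antigen 43 clumping much stronger while leaving lone swimmers normal, so a study of shape would need a clumping check and, if that adhesin were responsible, a validated flu deletion for both lengths.

But I'm crediting nothing to shape. My treated cells may well clump, and whether that helps or hinders stirring, it belongs to the performance I've been asked to measure. The chip, density and timing are those of the final use, so the ranking applies directly. I'll keep the wild type, time both preparations as planned, and report whichever mixes faster.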